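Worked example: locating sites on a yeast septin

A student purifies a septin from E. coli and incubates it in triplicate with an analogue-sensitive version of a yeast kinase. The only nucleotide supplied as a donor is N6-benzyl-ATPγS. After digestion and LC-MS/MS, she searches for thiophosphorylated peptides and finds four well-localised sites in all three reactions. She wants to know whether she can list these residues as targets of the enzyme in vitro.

The telling detail is the donor. It leaves thiophosphate, which the host does not supply, and ordinary kinases use this bulky analogue poorly. Ordinary phosphate is different, because bacterially made substrates can show it intermittently without added enzyme. Reports of how often are mixed, so in that case one checks with replicated, identically processed substrate-plus-ATP controls and accepts only reproducible increases. Here, such background has the wrong mass to enter the list. The student should inspect the spectra as usual and report all four residues as in vitro targets.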